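Does counting something tell you that it works? Some antiviral particles suppress influenza by carrying a shortened genome segment that competes with the virus. Batches can have normal counts yet suppress poorly, probably because particles missing that segment are counted too. A tally that admits incomplete objects exaggerates function.

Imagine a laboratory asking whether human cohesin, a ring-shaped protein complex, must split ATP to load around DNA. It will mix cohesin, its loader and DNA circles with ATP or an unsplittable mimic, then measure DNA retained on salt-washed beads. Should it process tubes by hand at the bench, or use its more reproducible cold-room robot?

This tally may admit incomplete objects as well. Retained circles are the particle count, and DNA inside the main ring is the working product. In fission yeast, cohesin and loader already surround DNA before ATP is split. That halfway state withstands cold salt and releases DNA when the circle is cut, just as the finished one does. If human proteins do likewise, an all-cold procedure would make splitting ATP seem unnecessary.

The bench is better, because it allows a warm step. With the yeast proteins, 60 minutes at 32°C in high salt clears the halfway state and largely spares loaded rings. Start there, using 500–750 mM NaCl without nucleotide, and sample over time. Score loading once the mimic's signal has levelled off, provided that the ATP signal remains.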